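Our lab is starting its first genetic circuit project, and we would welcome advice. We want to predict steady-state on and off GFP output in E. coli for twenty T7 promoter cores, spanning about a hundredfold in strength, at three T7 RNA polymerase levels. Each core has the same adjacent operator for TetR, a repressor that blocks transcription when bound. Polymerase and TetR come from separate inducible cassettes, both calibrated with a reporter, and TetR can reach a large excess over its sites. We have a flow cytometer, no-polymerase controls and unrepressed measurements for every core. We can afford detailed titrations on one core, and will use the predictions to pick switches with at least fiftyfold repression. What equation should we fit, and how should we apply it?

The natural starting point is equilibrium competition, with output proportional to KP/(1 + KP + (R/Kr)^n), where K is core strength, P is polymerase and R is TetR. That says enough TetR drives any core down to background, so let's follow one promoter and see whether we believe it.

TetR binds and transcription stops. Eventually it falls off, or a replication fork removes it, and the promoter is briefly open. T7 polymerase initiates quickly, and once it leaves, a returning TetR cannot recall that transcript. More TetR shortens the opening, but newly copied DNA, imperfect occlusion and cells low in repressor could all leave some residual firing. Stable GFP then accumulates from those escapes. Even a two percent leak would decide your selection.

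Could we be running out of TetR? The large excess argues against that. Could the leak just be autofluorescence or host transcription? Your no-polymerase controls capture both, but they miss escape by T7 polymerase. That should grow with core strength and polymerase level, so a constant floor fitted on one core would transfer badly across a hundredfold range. Should the floor then be a fixed fraction of unrepressed output? That output saturates when a busy promoter or the expression machinery can go no faster. A repressed promoter fires rarely and should be far from those limits, so I'd expect its escapes to keep rising with polymerase level and core strength after the on signal has levelled off.

So define drive as x = T/K, where T is calibrated polymerase and K is the core's activation constant, and fit G = B + Ax^m/[1 + x^m + (R/Kr)^n] + dx. Here B is the no-polymerase signal, A is maximal output, and m and n are fitted exponents. The last term is an empirical leak, whose cause we needn't know.

On one fairly strong core, titrate polymerase to get A, m and K. Then titrate TetR to a plateau. The transition gives Kr and n, and d is the floor minus B, divided by x. Share these parameters, taking each other core's K from its unrepressed output below saturation.

Calculate all sixty on/off ratios and pick those above fifty. I expect intermediate drive to do best, since weak combinations lose to background and strong ones to leak. Because linearity is an approximation, check one very different core at full TetR and a second polymerase level before trusting the list.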